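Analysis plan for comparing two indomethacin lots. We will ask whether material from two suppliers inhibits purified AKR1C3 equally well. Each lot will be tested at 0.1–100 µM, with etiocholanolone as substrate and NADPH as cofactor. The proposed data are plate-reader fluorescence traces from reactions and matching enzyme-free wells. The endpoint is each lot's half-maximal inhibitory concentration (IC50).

Product measurement will replace the proposed readout. In this system, some enzyme-free blanks lose fluorescence faster than reactions, especially at high indomethacin doses, so subtraction yields negative activities and no IC50, even though uninhibited kinetics are measurable.

We will stop incubations while product formation is linear, add methyltestosterone as internal standard, extract, silylate, and quantify 5β-androstane-3α,17β-diol by gas chromatography–mass spectrometry, processing blanks alongside. Product, as a percentage of solvent-matched uninhibited controls, will be fitted against log dose. The lots will be compared on those IC50 values.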